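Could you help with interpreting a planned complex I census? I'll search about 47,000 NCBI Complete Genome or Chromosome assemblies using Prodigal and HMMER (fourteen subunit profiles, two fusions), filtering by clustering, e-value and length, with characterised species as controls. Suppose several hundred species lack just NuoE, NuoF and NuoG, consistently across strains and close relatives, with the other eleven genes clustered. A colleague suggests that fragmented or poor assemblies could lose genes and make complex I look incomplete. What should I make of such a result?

The identity of the missing genes tells you a good deal. NuoE, NuoF and NuoG together form the N module, which oxidises NADH. The other eleven subunits form the quinone-reducing and proton-pumping machinery, which can operate with a different electron input.

Poor assemblies can certainly lose genes, but your colleague's explanation would require the same three to vanish repeatedly across independently assembled strains and relatives, while sparing the other eleven. In the usual operon they lie in the middle, so a break there would tend to split the cluster you find intact. Complete Genome and Chromosome assemblies also have few gaps. Assembly errors could explain scattered cases, but hardly hundreds of consistent species.

A more systematic risk is that your filters discard N-module genes that are divergent, fused or located elsewhere, since that would also be shared among relatives. Your fusion profiles and controls reduce this risk, and all three proteins escaping detection through divergence is unlikely. A separate locus could explain some lineages, so look at the hits before clustering and length filtering. Bear in mind that hydrogenases and formate dehydrogenases contain homologues, so a distant hit need not belong to complex I.

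I would take the pattern as largely real: these species encode a conserved eleven-subunit, complex I-like enzyme without the canonical NADH input module. Cyanobacterial NDH-1, which uses ferredoxin, and archaeal Fpo are established examples of this core working with other donors. Report them as their own category, rather than as broken or absent complexes. Ferredoxin is a plausible donor for many, but the census alone cannot establish that, and taxonomy and neighbouring genes are your best next clues.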